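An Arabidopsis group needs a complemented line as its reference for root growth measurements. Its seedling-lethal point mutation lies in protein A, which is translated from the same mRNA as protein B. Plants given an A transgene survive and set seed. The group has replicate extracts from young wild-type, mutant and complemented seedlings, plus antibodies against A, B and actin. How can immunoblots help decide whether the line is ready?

At steady state, the amount of B equals mk/d, where m is message abundance, k is translation rate per message and d is the protein's decay constant. A mutation in A can change m or k without touching B's sequence. With d unchanged, the fraction remaining is

f = (mutant mk)/(wild-type mk).

Within the linear range, a band's signal is abundance times loading times a detection factor. Dividing by actin cancels loading, and dividing by wild type on the same blot cancels detection:

R = (sample B/actin)/(wild-type B/actin).

Mutants therefore give R = f. An A transgene encodes no B, so R stays at f even when survival returns. A transgene carrying both adds a contribution t, giving R = f + t.

Hence, unless replicates place f near 1, build the reference with both sequences intact and naturally arranged. Confirm that R recovers and roots grow like matched wild type. Because t could overshoot, also compare zero, one and two copies in wild type. The supporting evidence comes from a single fly allele, so f must be measured in these plants.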